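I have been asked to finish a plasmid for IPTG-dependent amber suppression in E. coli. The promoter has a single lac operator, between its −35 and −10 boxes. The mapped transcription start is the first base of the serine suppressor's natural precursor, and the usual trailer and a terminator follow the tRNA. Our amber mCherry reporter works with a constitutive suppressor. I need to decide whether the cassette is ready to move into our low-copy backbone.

The usual choice is to clone it as drawn and let RNase P mature the tRNA. That becomes risky when an operator is transcribed, because the foreign 5′ extension can abolish suppression. In that case I would add a hammerhead ribozyme to cut just before the tRNA. This operator, however, lies upstream of the start site and never enters the RNA. The cell sees its ordinary precursor, so a ribozyme has nothing foreign to remove. I will subclone the cassette unchanged and measure mCherry per optical density with and without IPTG.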